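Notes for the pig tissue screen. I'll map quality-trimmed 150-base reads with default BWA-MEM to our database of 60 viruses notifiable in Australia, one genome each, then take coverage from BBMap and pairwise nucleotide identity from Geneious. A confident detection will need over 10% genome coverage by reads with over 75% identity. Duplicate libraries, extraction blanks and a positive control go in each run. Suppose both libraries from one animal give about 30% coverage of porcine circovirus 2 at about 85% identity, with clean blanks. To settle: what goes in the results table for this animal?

The 85% identity is too low for an ordinary PCV2 detection. PCV2 strains generally share more than roughly 90% of their genome sequence, and their rep genes are closer still. Sequencing error in trimmed reads would not explain the gap.

Porcine circovirus 1 fits better. It occurs in pigs, is considered non-pathogenic, and is roughly 80–85% identical to PCV2 in rep, with a much more divergent capsid gene. If it is absent from the database, its reads have no better target, and BWA-MEM will place the conserved ones on PCV2. That would give just this combination of partial coverage and reduced identity. Here, 30% of the genome is only about 530 bases.

Agreement between libraries and clean blanks support the sequence being in the sample, but cannot establish its species, since both libraries would mis-map in the same way. The 75% threshold is too permissive to separate these relatives.

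Next, check whether the reads cluster in rep, remap competitively against PCV1 and several PCV2 genotypes, and search the consensus against NCBI nt. A near-exact PCV1 match would settle it. If it stays ambiguous, use species-specific PCR or sequence the capsid gene.

Table entry: "Porcine circovirus sequence detected in both libraries, species unresolved (about 30% coverage and 85% identity against the PCV2 reference; blanks clean). Meets screening thresholds, but PCV1 cross-mapping is suspected. PCV2 not confirmed."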